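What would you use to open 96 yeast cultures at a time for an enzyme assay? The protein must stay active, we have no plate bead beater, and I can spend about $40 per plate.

I would digest the walls with Zymolyase in a deep-well plate and finish with mild detergent. It is gentle, needs no special equipment and should fit your budget at roughly 10 mg of 20T per plate.

Pellet 1 mL of each log-phase culture at 3,000 g for 5 minutes, wash once and freeze the pellets. Resuspend in 100 µL of 50 mM Tris or phosphate, pH 7.5, with 2 mM DTT and 1 mg/mL Zymolyase 20T. Shake at 30 °C for 30 to 60 minutes, then add 100 µL of cold buffer containing 0.2% Triton X-100 and 2 mM PMSF. Leave on ice for 15 minutes, spin cold and assay the supernatant. Stationary cells need more enzyme or time.

Zymolyase carries some protease, so first compare a few wells against the same cultures vortexed with glass beads in tubes. Include a reagent blank, particularly for glycosidases, and omit PMSF if your enzyme is a serine hydrolase.

If activity suffers, try 50 to 100 µL of Y-PER per pellet for 20 minutes at room temperature, which is quicker and should also be affordable. If your enzyme dislikes detergent, use glass beads in a tightly sealed plate on a fast shaker. For a small substrate, simply permeabilizing the cells with a few freeze-thaw cycles may be enough.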